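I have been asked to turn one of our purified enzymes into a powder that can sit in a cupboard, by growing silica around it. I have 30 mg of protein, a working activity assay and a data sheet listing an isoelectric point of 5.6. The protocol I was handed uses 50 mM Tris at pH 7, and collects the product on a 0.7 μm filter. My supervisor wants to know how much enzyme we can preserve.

The isoelectric point makes me question the buffer. Tris at pH 7 suits basic proteins, but an acidic one can yield essentially no filterable powder, probably because it attracts negatively charged silica poorly. My first choice is therefore 50 mM glycine at pH 7.4, with no Tris or additives, which can capture nearly everything. I must watch the pH, since glycine hardly buffers there.

The evidence for glycine is narrow, so I will check it in 1 mL reactions alongside Tris and Tris with 20 mM calcium chloride, each with a protein-free blank. I will add prehydrolysed tetraethyl orthosilicate at 1:50 to enzyme at 1 mg/mL, wait an hour, spin at 14,500 × g and wash with water. Capture is 1 − (protein mass in supernatant and wash)/(input mass).

Magnesium is a tempting fix, but it can make precipitate while leaving most enzyme dissolved. I will scale up whichever condition captures most, assay the filtrate, and dry the washed solid for 24–48 hours. Then I will check that released enzyme still works.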